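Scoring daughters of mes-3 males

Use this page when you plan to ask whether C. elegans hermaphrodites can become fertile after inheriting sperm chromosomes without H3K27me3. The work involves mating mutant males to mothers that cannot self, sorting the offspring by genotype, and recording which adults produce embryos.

1. Shift mes-3(bn35)/hT2-GFP; fem-2(b245ts) L4s from 15 °C to 24 °C and mate their feminized, GFP-positive daughters. Both maternal mutations reportedly matter, so convenient substitutes could conceal sterility.
2. Use first-generation homozygous males and, separately, heterozygous brothers, all raised at 15 °C. This isolates the paternal contribution.
3. Rear broods at 15 °C, the established condition, and compare within genotypes. Only homozygous fathers give mostly sterile hermaphrodites, including heterozygotes.
4. Include this positive control beside any other design before claiming zygotic rescue, because fertility might reflect the mother or the temperature.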